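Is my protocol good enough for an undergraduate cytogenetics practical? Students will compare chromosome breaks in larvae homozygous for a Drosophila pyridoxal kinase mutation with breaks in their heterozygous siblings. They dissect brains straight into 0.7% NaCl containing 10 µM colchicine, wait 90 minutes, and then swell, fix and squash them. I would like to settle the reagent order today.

Scorable spreads depend on colchicine removing the spindle, and in these mutants it often fails to do so after incubation in 1% glucose. That is when 1.7 mM tyrosine is worth including, since it roughly halves the number of resistant cells.

Your brains go into saline with no added sugar, so they should arrest normally whatever their genotype. Keep the protocol and leave tyrosine off the order. Have students divide aberrations by metaphases for each brain, multiply by 100, and compare the two sets of siblings.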